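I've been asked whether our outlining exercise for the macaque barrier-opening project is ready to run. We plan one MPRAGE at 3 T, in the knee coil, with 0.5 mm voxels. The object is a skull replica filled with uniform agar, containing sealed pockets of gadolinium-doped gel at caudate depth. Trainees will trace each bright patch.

Tracing from a single image assumes that brightness belongs only to the thing being traced. That fails when the background has its own pattern, or when the marker also sits somewhere else. In a living macaque both apply: tissue contrast on MPRAGE can hide faint leakage, and gadolinium in vessels can be counted as leakage even on a flatter FLASH image.

For an animal I would choose T1-SPACE, a turbo spin echo that darkens flowing blood, at TR 700 ms and TE about 6.4 ms. I would also check it against gradient echo, since not every lab sees a benefit.

But this agar has no gray-white pattern and no circulation. All its gadolinium is in the pockets we want traced, so blood suppression would have nothing to remove. I'll approve the MPRAGE as written.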